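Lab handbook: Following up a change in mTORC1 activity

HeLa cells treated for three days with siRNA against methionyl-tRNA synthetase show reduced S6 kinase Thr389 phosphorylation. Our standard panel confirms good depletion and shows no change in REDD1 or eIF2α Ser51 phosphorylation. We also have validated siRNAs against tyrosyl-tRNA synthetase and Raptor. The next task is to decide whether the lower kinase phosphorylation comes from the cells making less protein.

1. Measure synthesis on day three, however normal the panel looks. Those markers do not measure rates and can miss a deficit of around 70%. Give [³⁵S]methionine/cysteine for two hours in complete, serum-containing medium, then count acid-precipitable label per cell.

2. Calculate (knockdown − background)/(non-targeting − background). For background, add 100 µM cycloheximide 30 minutes before labeling, which reveals counts unrelated to translation.

3. Label the tyrosyl and Raptor knockdowns too. A similarly depleted synthetase may spare translation, making it a poor specificity control. Raptor loss estimates how much slowing could result from reduced mTORC1 activity itself.

4. If synthesis falls, bracket the deficit with cycloheximide for three full days, changing drug and medium daily. Short treatments miss adaptation. Repeat with lactimidomycin to guard against drug-specific effects.

5. Report total S6 kinase and the phospho/total ratio, because sustained inhibition can move them in opposite directions.

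6. Compare phenotypes. If the inhibitors lower the ratio similarly, reduced translation could be responsible. If not, general inhibition is unlikely, but selective loss of a regulator and a non-translational role both remain open.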